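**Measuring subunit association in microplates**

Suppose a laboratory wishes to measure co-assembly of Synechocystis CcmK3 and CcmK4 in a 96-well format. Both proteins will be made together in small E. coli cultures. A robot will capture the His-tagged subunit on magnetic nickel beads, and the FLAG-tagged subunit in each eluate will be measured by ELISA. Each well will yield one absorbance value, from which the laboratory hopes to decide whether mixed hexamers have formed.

An absorbance value reflects both how much bait was captured and how much partner came with it. For this pair, tagging both C-termini reduces bait recovery and partner signal, and tagging both N-termini also weakens the signal. A plate reader receives the same depleted eluate that a blot would, so a uniform tagging scheme can make real co-assembly look negligible. The choice of construct matters most and comes first.

1. Place His4 at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3. CcmK4 serves as bait because CcmK3 is insoluble alone.
2. Give each gene its own T7 promoter and terminator.
3. Build a positive control that co-expresses His-tagged and FLAG-tagged CcmK4.
4. Prepare strains expressing each test protein alone, for use as a negative control.
5. Grow the cultures at 37°C and induce with 0.2 mM IPTG for three to four hours. Combine the two single-protein cultures before lysis.
6. Lyse and clarify the samples, saving some lysate and soluble fraction. Bind, wash and elute with the same bead volume and program throughout.
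7. Before filling whole plates, run lysate, soluble fraction and eluate on a stained gel and an anti-FLAG blot. The ELISA alone cannot show whether the bait is scarce or fragmented, and an eluate without bait carries no information about mixing.
8. Measure dilutions of the eluates by ELISA, keeping readings within the linear range and including both controls on every plate.

Expect a strong CcmK3 signal that falls short of the CcmK4/CcmK4 control. The eluate contains CcmK4 homo-hexamers as well as mixed hexamers, and the latter probably hold mostly one CcmK3 to five CcmK4, so a lower reading is no reason to reject the pair. Score co-assembly when the bait is intact, the co-expression wells give a clear signal, and the combined-culture wells remain at background.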